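Staining for smooth muscle actin is meant to reveal activated fibroblasts, the cells that scar an injured heart. In mammals it does. But block regeneration with a protease inhibitor in a surgically injured zebrafish heart, and the additional stained cells lack a separate fibroblast label. Count them, and you credit fibroblasts with other cells' response.

CD4 staining is meant to find helper T cells. In mouse spleen it leaves B cells unmarked, but in rat spleen it also picks up a large B-cell subset. You see the connection: how specific a marker is depends on what else is in the sample.

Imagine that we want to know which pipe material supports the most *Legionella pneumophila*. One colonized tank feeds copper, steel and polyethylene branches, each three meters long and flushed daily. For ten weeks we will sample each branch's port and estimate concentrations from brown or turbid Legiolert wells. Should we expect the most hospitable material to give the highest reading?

Only if a positive well means the same thing in every branch. The well is our stain, and moving between branches may be like moving from mouse to rat, because each develops its own inhabitants. Some bacteria besides our target give the Legiolert signal, just as those B cells display CD4. Let one settle in the polyethylene port, and we could wrongly declare that plastic favors *Legionella*.

Sharing a tank is no protection. False positives can fill one port's trays repeatedly while the source water gives real ones. Before throwing out any tray, therefore, sample a random set of its large and small positive wells under BSL-2 containment and test them by species-specific PCR. If some are negative, test all its positives and recompute from those that confirm, or mark it unquantifiable. Rank the materials using confirmed concentrations only.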